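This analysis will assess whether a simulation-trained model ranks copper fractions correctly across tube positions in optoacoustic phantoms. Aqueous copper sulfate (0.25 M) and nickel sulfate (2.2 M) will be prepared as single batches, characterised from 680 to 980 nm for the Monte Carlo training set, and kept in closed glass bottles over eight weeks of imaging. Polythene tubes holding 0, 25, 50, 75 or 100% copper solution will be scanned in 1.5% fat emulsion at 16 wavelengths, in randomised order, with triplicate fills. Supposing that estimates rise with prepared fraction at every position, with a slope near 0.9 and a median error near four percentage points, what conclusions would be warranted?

Let's imagine that the ranking later proves misleading, and ask what the triplicate fills and randomised order could have missed. Every fill comes from the same two bottles, so we would be blind to a change in the stocks after their spectra were measured. To matter, that change would have to reshape the spectra or shift the relative strength of the stocks substantially. If one stock became 5% stronger relative to the other, a 50% mixture would read only about one point differently, against steps of 25 points.

We should expect less drift than that. The colour comes from hydrated copper(II) and nickel(II) ions, which do not photobleach or oxidise in air. Both solutions are mildly acidic, which limits hydrolysis, and closed glass limits evaporation. The nickel stock is concentrated enough to crystallise in the cold, but it should stay dissolved at ordinary room temperature. Randomisation also stops any slow drift from posing as a trend with fraction.

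The other thing we might miss is that concentrated salt changes how efficiently heat becomes sound, so the nickel-rich tubes could be louder for the same absorbed energy. Could the model be ranking loudness? That factor is essentially the same at all 16 wavelengths and cancels if the spectra are normalised. Even without normalisation, brightness varies strongly with tube position, so it would be a poor route to four-point accuracy throughout. The two salts have very different spectral shapes, which is the much likelier explanation.

We can therefore conclude that the simulation-trained model ranks copper fractions correctly at all tested positions, and also estimates them fairly well, with a median error of about four points. The slope of 0.9 indicates mild compression, so a true 25-point step reads as roughly 22 or 23. This holds for these tubes in 1.5% emulsion on this system, while performance for blood oxygenation in tissue remains a separate question.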